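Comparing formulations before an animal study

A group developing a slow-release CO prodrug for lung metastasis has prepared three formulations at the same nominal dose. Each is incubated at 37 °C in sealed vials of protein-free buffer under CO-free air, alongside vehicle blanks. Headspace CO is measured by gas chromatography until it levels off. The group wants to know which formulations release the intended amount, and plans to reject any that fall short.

Measured CO can mislead when it comes from tissue, where a large, variable endogenous pool may mask an effective dose. These vials contain only buffer and formulation, so there is no such pool, and the planned comparison is sound. Calibrate with gas standards, subtract the blank, and divide the moles of CO released by the theoretical yield. Compare replicate means with a preset specification. Provided the seals hold, a low value indicates poor release, and that formulation can be rejected on the chromatography alone.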